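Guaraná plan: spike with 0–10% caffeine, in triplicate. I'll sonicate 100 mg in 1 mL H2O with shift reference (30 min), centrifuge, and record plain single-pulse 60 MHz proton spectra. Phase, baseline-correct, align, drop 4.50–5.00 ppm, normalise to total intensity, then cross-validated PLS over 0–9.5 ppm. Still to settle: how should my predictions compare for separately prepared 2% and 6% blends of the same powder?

The 6% blend should read about four percentage points above the 2% blend, with both near their nominal additions. Native caffeine is shared, and even the richer extract, roughly 10 mg/mL in total, is within caffeine's solubility.

Could unsuppressed water drive the fit instead? The excluded window is only 30 Hz wide, so tails will remain and contribute to the normalisation. However, every tube contains essentially the same amount of water, and lineshape variation adds scatter without tracking the spike. Caffeine's methyl singlets, at about 3.3–3.9 ppm, lie roughly 50–85 Hz from water on a smooth background. The extra 4 mg/mL, about 20 mM, should separate the blends clearly.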